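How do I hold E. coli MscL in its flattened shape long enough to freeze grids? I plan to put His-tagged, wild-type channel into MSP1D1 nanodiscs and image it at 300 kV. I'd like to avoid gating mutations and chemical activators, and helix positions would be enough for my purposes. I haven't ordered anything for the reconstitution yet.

Best answer: Start with how little membrane you will have. A disc holds a few rings of lipid inside a protein belt, whereas tabulated lipid properties describe broad sheets. When nearly every molecule of a material lies close to a boundary, its packing can change, and rankings made in bulk may no longer hold.

The tempting ranking here is thickness. MscL flattens as it opens, so liposome experience suggests a short lipid. Yet in discs it stays closed in both DMPC and DOPC, and you would spend your session imaging the resting state.

The lipid to try is long, saturated DSPC, assembled far below its melting point of about 55 °C. Classifiable particles in it are mostly expanded. Possibly the discs retain too few lipids, which stretch to fill the belt, but that is unproven.

Dissolve DSPC in buffer with 20 mM cholate and 0.05% DDM. Mix channel, untagged MSP1D1 and lipid near a 1:1:80 molar ratio, and leave for 40 minutes at room temperature. Remove detergent with adsorbent beads overnight at 4 °C, then recover loaded discs on nickel resin. Make DOPC discs alongside as a control. Before freezing anything, take a functional spin-labeled variant through both preparations and measure its distances by DEER spectroscopy. Go to grids when the DSPC sample reproducibly departs further from the simulated closed state than the control does.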